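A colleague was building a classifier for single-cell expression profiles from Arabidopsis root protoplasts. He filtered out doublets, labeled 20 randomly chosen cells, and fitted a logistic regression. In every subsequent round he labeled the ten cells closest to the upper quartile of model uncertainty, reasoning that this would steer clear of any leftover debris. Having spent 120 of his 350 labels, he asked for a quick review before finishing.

The selection rule is the main thing to fix. He expects performance somewhere between random sampling and choosing the hardest cells, but on filtered data his rule tends to fall below both. One untested explanation is that it sees neither the difficult extremes nor the breadth of the population.

He can keep his existing labels. For the remaining 230, he should rank unlabeled cells by entropy, H = −Σ p log₂ p, where p runs over the predicted type probabilities, then label the leading ten and retrain each time. Leftover debris should be rejected on inspection. Even retreating to the 95th percentile would need testing first.

Two smaller changes are worthwhile. A random forest on about 20 principal components usually chooses better cells than logistic regression. His random start may also have missed scarce types such as phloem, so he should label the strongest marker-expressing candidates for any absent type.

To confirm the ordering in roots, he can replay both rules and random selection on an annotated atlas, comparing held-out balanced accuracy at equal budgets over about ten splits.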